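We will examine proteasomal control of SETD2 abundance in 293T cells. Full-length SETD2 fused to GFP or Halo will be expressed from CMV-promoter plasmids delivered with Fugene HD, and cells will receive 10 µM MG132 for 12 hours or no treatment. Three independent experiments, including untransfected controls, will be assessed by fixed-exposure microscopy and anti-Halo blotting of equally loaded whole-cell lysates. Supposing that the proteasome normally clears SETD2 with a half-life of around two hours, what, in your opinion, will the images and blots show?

A two-hour half-life means that untreated cells replace about 35% of their SETD2 pool per hour. If MG132 stops degradation while synthesis continues unchanged, twelve hours adds roughly four times the starting amount, giving about a fivefold total. Incomplete inhibition and reduced translation in stressed cells would lower that, but synthesis would have to collapse early to hide the increase, which is unlikely in 293T cells at this dose.

One complication is that proteasome inhibition can raise expression from the CMV promoter, and untransfected cells won't control for that. It could inflate the difference appreciably, but it acts in the same direction as the stabilisation you are assuming. It therefore matters for attributing the fold change to degradation more than for predicting the outcome. GFP or Halo alone in the same vector would indicate its size.

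Accumulated SETD2, which is large and extensively disordered, may also become partly insoluble. Most of the extra protein would have to be lost to flatten the blot. That is a concern with a gently extracted, cleared supernatant, but much less so with whole-cell lysates prepared in SDS.

I expect untreated cells to show faint, mainly nuclear fluorescence, with many transfected cells barely above background. After MG132, nuclei should be clearly brighter and more cells should be visibly positive, probably with nuclear puncta in the strongest expressers. The anti-Halo blot should show a weak full-length band at roughly 320 kDa that becomes several times stronger, roughly three- to fivefold and possibly more with promoter induction, perhaps with a smear above it. Untransfected cells and cells expressing the GFP fusion should lack that band. This pattern would fit proteasomal turnover, and a Halo ligand pulse-chase with and without MG132 would measure the stabilisation directly.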